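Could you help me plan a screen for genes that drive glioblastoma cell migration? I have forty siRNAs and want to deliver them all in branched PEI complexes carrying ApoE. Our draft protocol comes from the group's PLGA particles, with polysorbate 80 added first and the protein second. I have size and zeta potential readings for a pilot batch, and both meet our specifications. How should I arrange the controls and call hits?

Fix delivery before screening, or every gene could look irrelevant. Polysorbate 80 anchors ApoE on solid particles, but it can abolish polyplex uptake while size and charge stay normal and ApoE binding rises. Omit it. Incubate the formed complexes directly with ApoE, starting at 12.5 µg/mL, for one hour at room temperature. Expect little gain with PEI and more with a hydrophobic polymer. The evidence is narrow, so confirm uptake and control-gene knockdown against uncoated complexes and free siRNA. Then call hits only on plates where that control gene is silenced.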